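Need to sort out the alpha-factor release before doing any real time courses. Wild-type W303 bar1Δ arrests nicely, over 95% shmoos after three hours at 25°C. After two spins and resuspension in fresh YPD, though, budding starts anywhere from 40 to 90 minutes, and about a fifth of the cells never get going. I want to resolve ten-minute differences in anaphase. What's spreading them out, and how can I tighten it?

Leftover alpha factor is the likeliest cause. Without Bar1, traces surviving two spins keep cells arrested. Three hours of arrest may add to the spread, because large shmoos recover slowly.

1. Use the lowest dose that holds the arrest, usually 15 to 50 ng/ml for bar1Δ, starting at an OD600 of about 0.2. The microgram doses used for BAR1 strains are far too high.

2. Release once about 95% are unbudded with small projections, usually after 2 to 2.5 hours at 25°C.

3. Collect on a filter and wash with at least three culture volumes of 25°C YPD. Three or four quick, large-volume washes in fresh tubes also work.

4. Resuspend in a clean flask of prewarmed YPD with 50 to 100 µg/ml Pronase to destroy the remainder.

Test this by splitting one arrest and releasing with and without Pronase, scoring briefly sonicated samples every ten minutes. Aim for about 90% budding within a 20-minute window. If a fifth still stall, check viability with methylene blue and restart from a fresh colony kept in log phase overnight. A BAR1 strain is a good fallback because it releases more readily.

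For the real experiments, sample every five minutes and measure anaphase relative to each culture's half-maximal budding time. Adding alpha factor back after budding blocks a second cycle, but wash out the Pronase first.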